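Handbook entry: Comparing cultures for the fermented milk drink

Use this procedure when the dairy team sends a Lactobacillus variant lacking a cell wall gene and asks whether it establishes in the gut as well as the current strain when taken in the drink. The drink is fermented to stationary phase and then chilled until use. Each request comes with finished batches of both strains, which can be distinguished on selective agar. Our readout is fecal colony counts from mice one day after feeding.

The standard assay competes fully grown cultures, which can miss a defect in wall mutants that are abnormal only while dividing. That matters when judging a gene's overall contribution to colonization. These requests concern a drink consumed with its cells in stationary phase, so the standard assay answers them.

1. Use the finished batches directly, because they contain cells in the state a consumer swallows.
2. Plate each batch and combine equal viable numbers, since turbidity is unreliable in milk and with altered cells.
3. Plate the blend at feeding, because the actual starting proportion may differ from the intended one.
4. Give every mouse the same dose and plate feces at 24 hours, so that animals are comparable.
5. Divide each recovered ratio of variant to current strain by the ratio fed. This competitive index corrects for uneven mixing.
6. Report the geometric mean and its confidence interval, because ratios vary multiplicatively.
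7. Label the result as applying to stationary-phase cells in the drink at 24 hours, so that readers know its scope.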